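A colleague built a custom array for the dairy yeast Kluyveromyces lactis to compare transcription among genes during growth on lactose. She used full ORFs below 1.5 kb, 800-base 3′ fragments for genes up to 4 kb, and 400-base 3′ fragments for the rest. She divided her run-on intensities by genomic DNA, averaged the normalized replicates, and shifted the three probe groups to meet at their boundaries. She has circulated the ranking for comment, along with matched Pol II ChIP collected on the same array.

Shifting probe groups until they join is a common fix, but it leaves the slope inside every group untouched. Run-on signal can decrease with gene length well beyond the slight decrease seen by ChIP, despite DNA normalization. Her seamless plot may therefore still overrate short genes.

She should return to the unshifted values and turn both assays' log2 signals into z-scores across all shared genes. In each of the three groups, she should fit one lowess curve per assay against ORF length, widening a 20% span if it is noisy. ChIP involves no run-on labeling, so the run-on curve minus the ChIP curve estimates the artifact, B. Each gene's revised log2 rate is (run-on z − B) × SD + mean, using the original run-on log2 statistics. This handles slopes and boundaries together while retaining ChIP's trend, which is assumed to be real.

The approach was established on just one yeast array, so she should plot 2^(B × SD) for hers. Values near one throughout mean no correction is needed. Otherwise, she should rerank and confirm that the trend tracks ChIP across both boundaries.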